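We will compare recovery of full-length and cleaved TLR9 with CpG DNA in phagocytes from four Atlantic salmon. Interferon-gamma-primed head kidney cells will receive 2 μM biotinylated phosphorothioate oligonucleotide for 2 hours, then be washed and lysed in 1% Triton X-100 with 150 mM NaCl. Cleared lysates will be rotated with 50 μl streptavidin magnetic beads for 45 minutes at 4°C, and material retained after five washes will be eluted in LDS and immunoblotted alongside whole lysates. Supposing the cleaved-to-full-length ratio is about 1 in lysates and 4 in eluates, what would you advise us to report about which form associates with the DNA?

The step I would examine first is lysis. Triton releases endosomal oligonucleotide and mixes it with receptor that never met it in the cell, and phosphorothioate backbones bind many proteins regardless of sequence. Washing removes most of the 2 μM dose, but if roughly 1% remained, the lysate could still contain tens of nanomolar. Some binding after lysis is therefore plausible. It would most obviously give full-length receptor from the endoplasmic reticulum new access to DNA, narrowing your enrichment, so the minor full-length band is the less secure evidence of association in living cells.

Triton also releases phagocyte proteases, which could cleave captured receptor. However, moving from 50% to 80% cleaved would require converting about 60% of the bound full-length protein, with little change in the input. That is unlikely in 45 minutes at 4°C, particularly with protease inhibitors.

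The beads also capture endogenous biotinylated carboxylases and some sticky protein. To explain your result, that background would have to survive five washes and contribute most of the immunoreactive cleaved band. This is unlikely with a specific antibody, and a no-oligonucleotide lane would show it.

I would report that both forms are recovered with CpG DNA, with the cleaved form enriched about fourfold relative to full-length, giving each fish's ratio. This supports preferential association of cleaved TLR9 with DNA-containing complexes. It does not establish higher affinity, direct binding or CpG specificity, since the cleaved form may simply be concentrated in the endolysosomes where the DNA accumulates.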